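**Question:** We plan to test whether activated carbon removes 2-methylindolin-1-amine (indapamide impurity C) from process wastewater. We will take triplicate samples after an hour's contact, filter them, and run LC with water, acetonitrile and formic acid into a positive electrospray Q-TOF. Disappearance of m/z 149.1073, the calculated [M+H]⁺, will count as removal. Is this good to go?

**Best answer:** You are sending a rather reactive compound through a high-voltage detector and counting on just one thing happening to it. Whenever a method can change its subject, some of the expected signal turns up under another identity. Molecular biologists meet a similar pattern when long and short PCR products pair with each other, making bands that look like additional transcripts.

Your amine is easily oxidised, so besides gaining a proton it can shed two hydrogens, perhaps in the spray, perhaps in solution. Your trace could vanish while amine remains, flattering the carbon.

Change the processing method first. The available evidence, which is slight, puts most of this compound's signal at m/z 147.0917, [M+H−2H]⁺. Make that your main trace, with a ±0.003 Da window, and extract 149.1073 separately as weak support. Spike fresh standard into both treated and untreated water to check that the response and ion ratio hold steady.

Don't assume that every 147.0917 peak is leftover amine, though. Its degradant 2-methylindol-1-amine has that very formula when protonated. Run both standards if you can, and integrate only the peak at the aminoindoline's retention time.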